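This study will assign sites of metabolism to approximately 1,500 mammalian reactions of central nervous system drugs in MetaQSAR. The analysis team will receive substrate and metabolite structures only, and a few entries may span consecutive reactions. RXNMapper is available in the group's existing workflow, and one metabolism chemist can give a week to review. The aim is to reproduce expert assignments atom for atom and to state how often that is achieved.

Metabolic records arise when investigators identify a product and file it beside its parent, usually without co-reactants. Software must then infer which atoms correspond and which constitute the site. For MetaQSAR, changed-atom labels are exactly right in about half of reactions with RXNMapper and two thirds with maximum common substructure alignment. Adding chemical rules to that alignment, as AutoSOM does, brings agreement above 90%.

We will therefore use AutoSOM. Because it cannot flag entries spanning several reactions, the chemist will set those aside first. Charges and tautomers will be standardised, and pairs classed as additions, eliminations or complex changes. Each class will be labelled by its own rules, with symmetry-equivalent atoms included.

Before any corrections, the chemist will assess 140 randomly selected reactions. The 95% margin is 1.96 × √(p(1 − p)/140), where p is the fraction exactly right, giving five percentage points when p is near 0.9. Exact, partial and neighbour-only agreement will be reported separately. All remaining review time will go to the complex class.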